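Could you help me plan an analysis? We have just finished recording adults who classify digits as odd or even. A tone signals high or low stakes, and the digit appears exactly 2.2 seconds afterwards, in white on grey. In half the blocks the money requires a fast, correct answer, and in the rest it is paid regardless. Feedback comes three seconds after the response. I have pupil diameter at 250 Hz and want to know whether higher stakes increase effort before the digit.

Make the steepness of the pupil's rise around digit onset your primary outcome. People who know when a target is due seem to gear up just in time. The pupil takes a while to follow, so its mean diameter against a pre-tone baseline may show nothing even when its rate of growth clearly differs.

First, remove blink artefacts and set time zero at the digit.

Second, plot one trace pooled across all conditions. Mark where its last upswing begins, which I would expect near −700 ms, and commit to that start before separating the conditions.

Third, set the end. Normally I would use +300 ms, because thinking about a target takes roughly 400 ms to affect the pupil. Your white digit could provoke a light reflex, so use +200 ms.

Fourth, average each person's trials within your four conditions and fit a line over that interval. With diameter p and time t in seconds, slope = Σ(t − mean t)(p − mean p) / Σ(t − mean t)². Subtracting a baseline leaves this unchanged.

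Fifth, test the slopes for effects of stakes, payment rule and their interaction. Effort predicts steeper rises for high stakes mainly when the money must be earned. Faster answers with steeper slopes, and size differences that fade before feedback, would strengthen that reading without wholly excluding arousal.

Sixth, make sure the rise is approximately straight, and move the boundaries a little to see whether the effect keeps its sign. Evidence for the exact window is slim.

Finally, re-baseline to the 500 ms before the digit. A separation within the first 200 ms after onset is too early for the digit to have caused it, although it reflects the same ramp and is not independent evidence. Later differences may inherit it too. Keep mean diameter as a secondary outcome, since simple tasks like yours can show size effects.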